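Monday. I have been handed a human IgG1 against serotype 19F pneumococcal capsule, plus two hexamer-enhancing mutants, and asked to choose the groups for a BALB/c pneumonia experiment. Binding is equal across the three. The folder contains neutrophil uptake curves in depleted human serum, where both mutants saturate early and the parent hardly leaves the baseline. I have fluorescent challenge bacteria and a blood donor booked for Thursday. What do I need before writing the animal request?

First I must repeat the titration in 2.5% BALB/c serum, since the animals will supply mouse complement. A parent that looks flat in human serum can be active in mouse serum and protective, so the folder may oversell the mutants. That little serum should suffice with human neutrophils, and I will raise it only if my positive control barely beats background.

I will run 2.5% IgG/IgM-depleted human serum alongside. Each serum gets no antibody, irrelevant IgG1, and all three candidates with heated serum (56°C, 30 minutes). I will dilute twofold from 8 µg/mL, opsonize for 20 minutes at 37°C, shake for 30 minutes with one neutrophil per ten bacteria, fix, and check internalization confocally.

From raw fluorescence, I will divide parent concentration by mutant concentration at equal uptake in each serum. The mouse curves will guide my choice, though they cannot set a dose.

This rests on just one antibody family, so I will request parent groups at the mutant's dose and triple that, following bacteremia and survival separately by sex.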